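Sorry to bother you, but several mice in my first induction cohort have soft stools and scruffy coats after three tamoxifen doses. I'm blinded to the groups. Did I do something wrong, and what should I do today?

Probably not. Soft stools and scruffy coats are fairly common with tamoxifen in oil, though these mice need attention today. Less likely causes are an injection injury or the induced genotype itself.

1. Hold today's dose for affected mice until the vet or senior technician has seen them, and tell your supervisor. A short pause rarely spoils an induction.
2. Weigh and score every mouse against its starting weight. Typically 10% loss means extra care and 15 to 20% is the endpoint, but follow your protocol.
3. Give all cages mash and hydration gel on the floor, plus extra nesting. Ask about warmed subcutaneous saline for dehydrated mice.
4. Call the vet immediately for any mouse that is cold, hunched and inactive, passing blood, or has a swollen or painful belly.
5. Send the affected IDs to whoever holds the key, so you stay blinded. Illness across groups suggests the tamoxifen or oil, while illness in one genotype suggests Cre or the allele.
6. Recheck your stock and arithmetic. A usual dose is 75 mg/kg, about 94 µl of 20 mg/ml for a 25 g mouse.

Look again this evening and weigh daily. Ordinary tamoxifen effects usually ease within a week of the last dose. If they recur, ask about lower or alternate-day doses, and request a necropsy on any mouse culled.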